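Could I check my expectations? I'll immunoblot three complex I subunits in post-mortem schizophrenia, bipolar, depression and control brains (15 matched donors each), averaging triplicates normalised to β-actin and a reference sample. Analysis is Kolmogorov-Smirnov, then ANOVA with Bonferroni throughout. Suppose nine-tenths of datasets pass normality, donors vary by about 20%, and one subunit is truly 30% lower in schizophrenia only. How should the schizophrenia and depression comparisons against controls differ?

A complex I subunit begins this experiment in the inner mitochondrial membrane of a dying brain. Within minutes oxygen runs out, respiration stops and the tissue acidifies. Hours of cooling follow, then freezing, thawing and denaturation. Enzyme activity may not survive this history, but the blot needs only an intact polypeptide, and subunits packed into a large complex are generally fairly durable. To imitate a 30% deficit, degradation of the subunit relative to actin would have to differ substantially between diagnoses. That is unlikely if matching covers post-mortem interval and tissue pH, and random differences are already included in the 20% donor variation.

Once the subunit becomes a band intensity, the concern is that ANOVA on the non-normal tenth of the datasets could create or conceal a difference. Kolmogorov-Smirnov testing is weak with 15 donors, so passing offers limited reassurance. However, ANOVA with equal groups tolerates moderate skew well. Overturning this effect would take extreme outliers or very heavy tails, which a 20% spread leaves little room for. A borderline p-value might shift, but the overall pattern should hold.

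The standard error of a difference between groups is roughly 20% × √(2/15), or 7.3% of the control mean. A 30% reduction is therefore about four standard errors, against a threshold of about 2.7 after Bonferroni correction for six pairwise comparisons. Power is roughly 90%, or a little over 80% if the correction also spans all three subunits.

The schizophrenia comparison should therefore show the affected subunit at about 70% of control, very probably significant and typically with an adjusted p below 0.01. The depression comparison should be non-significant, with its mean usually within about 15% of control, although that result alone would not exclude a small change. The other two subunits should show no significant difference in either comparison.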